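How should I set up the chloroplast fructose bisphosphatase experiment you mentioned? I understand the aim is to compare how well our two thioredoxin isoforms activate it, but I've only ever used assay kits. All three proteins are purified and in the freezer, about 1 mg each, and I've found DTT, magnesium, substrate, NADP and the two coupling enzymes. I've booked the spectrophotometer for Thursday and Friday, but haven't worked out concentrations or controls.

Activate the enzyme first, then assay aliquots. Start with 1 µM FBPase, 1 mM fresh DTT and 0.1 to 20 µM thioredoxin in 100 mM Tris, pH 7.9, at 25°C.

Dilute 20 µL into 1 mL of that buffer containing 1.5 mM magnesium, 0.1 mM EGTA, 0.5 mM each of substrate and NADP, and about 1 unit of each coupling enzyme. Record the slope at 340 nm. Keep magnesium low, since high levels activate even oxidised enzyme.

On Thursday, sample over 30 minutes to choose a time when activation is still rising. Run controls omitting thioredoxin, DTT or FBPase, and check that doubling the coupling enzymes changes nothing.

On Friday, test six concentrations of each isoform in duplicate, subtract the DTT-only rate, and compare the concentrations giving half-maximal activation.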